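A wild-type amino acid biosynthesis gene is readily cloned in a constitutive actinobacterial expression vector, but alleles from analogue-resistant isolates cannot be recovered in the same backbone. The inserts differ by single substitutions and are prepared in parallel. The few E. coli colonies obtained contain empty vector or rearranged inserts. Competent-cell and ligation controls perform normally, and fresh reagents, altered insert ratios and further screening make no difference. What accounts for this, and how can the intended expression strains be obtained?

The likeliest cause is toxicity of the mutant enzymes in E. coli. Many actinobacterial promoters are active there, and analogue resistance often means loss of feedback inhibition. The wild-type enzyme restrains itself, whereas a deregulated one on a multicopy plasmid can drain precursors or accumulate harmful products, so only empty or broken constructs survive. Don't count on rich medium or a missing partner subunit to prevent this.

I'd bypass E. coli by electroporating the desalted ligations directly into the actinobacterial host, provided it transforms efficiently. Dephosphorylate the vector or clone directionally, and plate the whole recovery, since ligations transform poorly. Screen by PCR across a vector-insert junction to exclude the chromosomal gene.

There are three other routes:

- If expression needn't be constitutive, move all the alleles, including wild type, behind a promoter tightly repressed in E. coli, such as a TetR-controlled one, and induce only in the final host.
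- Introduce the substitutions at the chromosomal locus, if native expression is sufficient.
- Lower the copy number with a low-copy backbone or, for ColE1-type origins, a pcnB strain. Recover clones at 30 °C and pick the small, late colonies too, though these measures may not be enough.

To test the explanation, clone one mutant in parallel into a promoterless version of the backbone. Recovering intact clones there implicates expression, and rescue by an additional active-site mutation would pin it on enzyme activity.

Sequence the promoter and whole insert from several final transformants, because the same selection can operate in that host. Use amplicons, since rescuing the plasmid into E. coli would bring the problem back. If the constructs are unstable, use single-copy integration with a weaker promoter.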